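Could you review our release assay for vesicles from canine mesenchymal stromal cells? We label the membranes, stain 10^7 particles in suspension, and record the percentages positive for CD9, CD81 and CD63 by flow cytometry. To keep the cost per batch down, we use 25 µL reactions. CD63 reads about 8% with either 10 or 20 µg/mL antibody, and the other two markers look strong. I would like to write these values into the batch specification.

Hold the specification until you have varied reaction volume and particle input. A small reaction can report only about a quarter of the CD63 positivity seen in a larger one, with CD9 and CD81 unaffected. Twice the antibody may leave that deficit intact, so your matching readings do not establish saturation. The evidence comes from one melanoma line, and your canine material needs its own check.

Divide one batch between 25 and 100 µL reactions. At each volume, cross 2.5, 5 and 10 million vesicles with antibody at 2.5, 5, 10 and 20 µg/mL. Do this separately for each marker. Mix for 45 minutes in the dark at room temperature, remove free antibody with a 300 kDa filter, and gate against an isotype at the same concentration.

Adopt the cheapest condition whose percentage does not climb with extra volume, fewer vesicles or extra antibody. Brightness is a poor guide because it can stay constant while positivity changes. If CD63 needs 100 µL, try 2.5 million vesicles in 25 µL and confirm agreement. Write both volume and input into the specification.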